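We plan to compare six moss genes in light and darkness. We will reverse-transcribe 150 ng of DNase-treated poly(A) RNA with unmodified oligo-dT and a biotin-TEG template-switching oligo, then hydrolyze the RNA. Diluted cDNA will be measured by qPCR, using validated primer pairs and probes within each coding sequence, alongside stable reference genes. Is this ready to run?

Your reaction puts a versatile enzyme among abundant oligos, and such mixtures can produce molecules that were never in the sample. In 5′-tag libraries, plain oligo-dT can give primer-containing byproducts, possibly because the enzyme copies the primer and then switches templates. These would amplify from the shared library sequences and use up reads, which is why that method puts biotin-TEG on both oligos.

To be counted, however, a byproduct must carry whatever the detection step recognises. Your signal requires two primer sites and a probe site inside a particular coding sequence. A molecule built from the oligo-dT and switching oligo has none of them.

Go ahead with the unmodified oligo-dT. Use equal RNA inputs, include your usual no-template and no-reverse-transcriptase controls, and normalise to the reference genes as planned.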